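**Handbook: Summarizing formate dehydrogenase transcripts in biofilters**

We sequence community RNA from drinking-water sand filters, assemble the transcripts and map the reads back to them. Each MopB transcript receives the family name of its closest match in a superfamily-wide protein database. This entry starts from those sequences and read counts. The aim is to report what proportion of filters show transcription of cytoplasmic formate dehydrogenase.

Translated transcripts of complex I's NuoG closely resemble formate dehydrogenase, although the protein lacks the metal ligand. Closest-match naming can confuse them even when the database contains both, making ordinary respiration look like formate metabolism.

1. Translate every candidate with selenocysteine positions preserved, because treating those codons as stops truncates real enzymes.
2. Align all translations with characterized enzymes and NuoG. Exempt none for high scores or deep coverage, since neither establishes that the ligand is present.
3. Identify the metal-ligand column from a known structure. Iron-sulfur cysteines occur in both families and cannot settle the question.
4. Accept cysteine or selenocysteine there, and remove well-aligned sequences without either. Leave fragments and ambiguous alignments unresolved, because missing data cannot show ligand loss.
5. Consult a tree and any cotranscribed genes for supporting evidence. Complex I partners indicate NuoG.
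6. Divide filters with an accepted transcript by filters sampled. Repeat with unresolved transcripts included and state the fraction removed, so readers can see the uncertainty. Transcription alone does not demonstrate activity or reaction direction.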